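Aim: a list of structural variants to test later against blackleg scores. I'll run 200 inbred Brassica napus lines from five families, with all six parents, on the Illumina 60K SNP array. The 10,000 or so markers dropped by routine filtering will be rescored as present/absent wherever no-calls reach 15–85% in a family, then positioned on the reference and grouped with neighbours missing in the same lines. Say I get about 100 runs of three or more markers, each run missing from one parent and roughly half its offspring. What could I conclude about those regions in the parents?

A no-call only tells you that an assay failed, so the first worry is poor DNA, a bad chip or weak clustering. Those failures follow samples, batches or individual probes, however. To mimic your result, they would have to hit three or more genomic neighbours, whose beads are scattered across the array, in one parent and the same half of its offspring. That is very unlikely, whereas an inherited null allele predicts exactly this pattern in inbred lines.

Inherited mismatches under a probe can also silence it while the DNA is still there. That is a real concern for single markers, but much less so for consecutive probes, typically kilobases apart. A few highly diverged haplotypes may slip through, especially among the shortest runs or those interrupted by normally called markers.

You could conclude that most of these regions are segregating presence/absence variants, with the segment missing from the parent that gives no-calls. Absence is relative to the reference and the other parent, and in B. napus it may reflect either simple deletion or replacement through homoeologous exchange. The flanking called markers give approximate boundaries, and small variants will be missed. It is a sound list to test against your blackleg scores.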